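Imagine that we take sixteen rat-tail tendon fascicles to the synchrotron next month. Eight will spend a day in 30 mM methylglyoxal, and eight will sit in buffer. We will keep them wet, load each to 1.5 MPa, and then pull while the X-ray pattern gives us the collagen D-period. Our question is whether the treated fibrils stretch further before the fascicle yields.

Now, these fibrils don't share a starting line. That treatment shortens the starting period, D₀, by almost two nanometres. Put that into (D − D₀)/D₀, and a treated fibril gains about three percentage points of strain just by arriving where a control arrives. Did it begin shorter or end longer? Strain can't tell you. So before you divide by anything, compare the groups' first frames. If they differ appreciably, show absolute D at yield next to strain and stress, and let those nanometres decide which group reached the longer period.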